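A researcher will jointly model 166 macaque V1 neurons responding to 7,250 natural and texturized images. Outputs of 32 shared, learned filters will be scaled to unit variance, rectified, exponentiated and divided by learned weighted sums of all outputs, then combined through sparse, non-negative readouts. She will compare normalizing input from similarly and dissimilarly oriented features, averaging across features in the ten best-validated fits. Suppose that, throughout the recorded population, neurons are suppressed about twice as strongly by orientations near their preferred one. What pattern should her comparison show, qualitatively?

The comparison is made on model features, whereas the supposed suppression belongs to neurons, so the link between the two matters. A feature that is barely used by any readout would have poorly constrained normalization weights, yet would count equally in the average. To erase or reverse the result, such features would have to dominate the set or carry a consistent opposite bias. With 166 neurons sharing only 32 filters, most filters are likely to be used, and idle ones have no evident reason to favour dissimilar orientations across ten fits. Because the tuned suppression holds throughout the population, reweighting the useful features cannot expose a subgroup with the opposite pattern. Some dilution is the plausible cost.

Another possibility is that the model reproduces tuned suppression elsewhere, leaving the division weights uninformative. Its structure offers little room for that. Non-negative readouts cannot subtract one feature from another, and sparsity keeps each neuron tied to a few features resembling its own tuning. Scaling to unit variance also limits arbitrary differences in filter amplitude. Exponents can still alter the scale, but normalizing input, taken as weight multiplied by activity, accounts for this.

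Natural images also activate different orientations together, which could let weights trade off between channels. Those correlations would need to be nearly perfect to hide a twofold preference, and 7,250 varied images should contain ample patches dominated by one orientation. Individual weights may vary between fits, while the broad contrast should be much more stable.

Her comparison should show stronger normalizing input from similarly oriented features than from dissimilarly oriented ones, for most oriented features and consistently across the ten fits. The direction should reflect the neurons' true tuning, although the fitted ratio need not be exactly two.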